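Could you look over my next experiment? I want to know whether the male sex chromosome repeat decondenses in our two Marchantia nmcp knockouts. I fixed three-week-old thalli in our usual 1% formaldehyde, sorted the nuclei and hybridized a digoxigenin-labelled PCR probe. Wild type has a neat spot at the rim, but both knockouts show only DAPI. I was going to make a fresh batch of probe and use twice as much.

Keep your probe and lower the formaldehyde to 0.1% for all three lines, using 62.5 µL of 16% stock per 10 mL final volume. Routine fixation can hide even this abundant repeat in knockouts while wild type labels well. Since 0.1% is not an established optimum, include 0.3% and 1%, changing nothing else. Count intact nuclei with signal, and settle on one concentration that labels all lines comparably well and retains your wild-type rim spot. If the knockouts stay blank, probe spreads fixed in 3:1 ethanol and acetic acid to confirm that the repeat is present.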